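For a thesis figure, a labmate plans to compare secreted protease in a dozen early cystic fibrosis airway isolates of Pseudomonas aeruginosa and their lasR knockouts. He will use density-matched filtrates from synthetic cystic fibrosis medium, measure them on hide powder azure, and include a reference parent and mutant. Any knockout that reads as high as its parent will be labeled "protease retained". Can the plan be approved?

That label would be unsafe. In some clinical backgrounds, hide gives parent-like readings for knockouts that have lost most of their activity against casein and elastin. The cause is unknown, and a working reference pair does not exclude the problem.

He should compare every knockout with its parent on skim milk agar or Elastin-Congo Red, relying on hide only where it reproduces the loss in that background under his conditions. Approve the plan once casein or elastin determines the labels and the figure names the substrate.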